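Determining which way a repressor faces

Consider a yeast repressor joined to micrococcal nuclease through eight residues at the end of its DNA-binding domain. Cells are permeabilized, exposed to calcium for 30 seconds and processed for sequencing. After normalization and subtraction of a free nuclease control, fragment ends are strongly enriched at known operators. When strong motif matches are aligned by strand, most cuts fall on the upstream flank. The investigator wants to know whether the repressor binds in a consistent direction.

Short linkers become a concern when an expressed fusion fails to cleave, probably because its tagged end is held away from DNA. That risk is why about 33 residues is the safer choice for a cassette serving untested proteins. Here, strong cleavage at known operators shows that the nuclease already reaches its substrate, and no redesign is needed. The profile also comes from early cuts at strong motifs, where asymmetry is best judged. The investigator should compare the averaged flanks as usual and report the upstream bias as evidence of oriented binding.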